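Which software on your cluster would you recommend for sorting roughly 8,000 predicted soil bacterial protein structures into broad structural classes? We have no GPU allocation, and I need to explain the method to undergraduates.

I'd use DSSP, which needs no GPU and is easy to teach because it identifies helices and strands from hydrogen bonds. I can't see what's installed, so try "module avail" or install it through conda.

1. Run mkdssp on each model, allowing a few CPU hours at most.
2. Calculate helix and strand fractions for residues with pLDDT above 70, setting aside mostly low-confidence models.
3. Start with all-alpha as over 30% helix and under 10% strand, all-beta as over 25% strand and under 10% helix, and mixed as over 10% of each. Label the remainder "other".
4. Plot helix against strand, and have students inspect examples to tune those thresholds.

Multidomain proteins often look mixed. If you need individual domains or named folds, Foldseek against CATH also runs on CPUs.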